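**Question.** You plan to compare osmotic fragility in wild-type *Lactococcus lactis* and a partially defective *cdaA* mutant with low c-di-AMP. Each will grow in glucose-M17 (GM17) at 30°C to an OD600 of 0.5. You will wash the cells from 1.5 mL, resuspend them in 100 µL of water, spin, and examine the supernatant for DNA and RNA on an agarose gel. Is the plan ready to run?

**Model answer.** Unequal amounts of cells would be the usual objection, but equal volumes harvested at equal density deal with that.

More important is that living material passes almost directly from comfortable surroundings into a brief challenge. Cells adjust to where they have been living, and the adjustment can last long enough to decide a later test. Slices of mature brain organoids, for example, stick to coated glass when fresh but can fail after days afloat, possibly because the cut face heals.

Here the preceding period is growth in GM17, which can leave the mutant fairly stable in water, probably by influencing its internal pressure, or turgor. Both lanes could be nearly empty, and a fragile strain would be reported as normal.

The plan therefore needs a different final medium. GM17, heart infusion and added NaCl can mask this defect, whereas unsalted glucose-yeast extract broth (GY) reveals it. Keep GM17 for stocks and starters. Dilute both strains 1:100 into GY, containing 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per litre, and harvest at an OD600 of about 0.5. Expect stronger bands from the mutant. Add 0.05–0.2 M NaCl only to parallel mutant cultures, as rescue controls in which those bands should weaken.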